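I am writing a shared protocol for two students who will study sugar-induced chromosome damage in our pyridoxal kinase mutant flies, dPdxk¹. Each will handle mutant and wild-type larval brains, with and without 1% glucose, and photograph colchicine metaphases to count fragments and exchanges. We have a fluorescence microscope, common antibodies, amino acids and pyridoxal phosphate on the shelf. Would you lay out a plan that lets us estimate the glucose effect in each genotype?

Have the students begin by finding out how well colchicine works in each dish. Glucose makes these mutant brains partly resistant, so that around two in five mitotic cells still have a spindle after the standard treatment and some enter anaphase. Neither genotype keeps spindles without added glucose. A shared recipe alone will not give you a shared arrest.

Write these instructions into the protocol.

1. Prepare a dish for each combination of genotype and sugar, containing 2 mL of 0.7% NaCl with 10% fetal bovine serum.
2. Keep the brains at 25°C for four hours, with 10 µM colchicine during the last 90 minutes, and then fix them.
3. Spread some brains for chromosomes and record any anaphases. Immunostain the others for tubulin, and record what proportion of mitotic cells have spindles. Cover all four dishes, because the response of wild type in glucose remains an open question.
4. Where any group shows spindles, set up all four again with tyrosine at 0.31 mg/mL, or 1.7 mM, for the full four hours. About half as many cells should keep spindles, so those left over do not signal a mistake.
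5. Count fragments and exchanges in brains with and without tyrosine. It has no detectable effect on breakage in the glucose-treated mutant, but that rests on limited evidence and needs confirming in your hands.

Warn them against improvising. Glycine does not substitute for tyrosine, and extra colchicine cannot be counted on. Above all, label the pyridoxal phosphate for rescue controls only. At 1 mM it improves arrest while strongly suppressing the sugar-induced damage they are there to count.

They should keep any counts made without tyrosine, since surviving spindles do not by themselves invalidate them. Leave the recipe alone if the staining shows no spindles. Otherwise, make tyrosine standard for both students once the breakage counts prove similar.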